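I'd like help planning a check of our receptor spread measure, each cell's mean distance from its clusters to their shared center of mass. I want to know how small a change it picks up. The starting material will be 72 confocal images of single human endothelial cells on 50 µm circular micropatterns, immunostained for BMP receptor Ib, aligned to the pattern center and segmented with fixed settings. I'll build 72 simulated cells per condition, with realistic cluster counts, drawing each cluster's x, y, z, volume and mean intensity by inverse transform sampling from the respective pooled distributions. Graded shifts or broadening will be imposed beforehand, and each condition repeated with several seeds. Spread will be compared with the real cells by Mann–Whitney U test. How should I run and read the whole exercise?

I picture one cell settling on its circle. It polarizes, places its nucleus and traffics receptors until fixation, so its clusters share one cell's height, offset and history. Pooled draws give each cluster a different cell's history. Off-center cells then contribute their offsets to simulated spread, while real differences between cells average away. With 100 clusters per cell, simulated spread would vary by only roughly 4%, which real cells could easily exceed severalfold. Independent x and y draws also lose rings and can put clusters outside the circle.

That matters because Mann–Whitney could then separate simulated from real cells with nothing imposed. Modest narrowing might even improve the match. More seeds would just reproduce the bias.

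I also notice that moving every cluster equally moves their center of mass too, leaving spread exactly unchanged. Volume and intensity matter only if they weight the calculation.

So I wouldn't read a detection limit from this design. I'd run the zero-change simulation first, comparing means and variances, and expect it to be too uniform and probably too spread out. For sensitivity, I'd draw two independent sets of 72 whole cells with replacement, keeping their clusters intact. In one set, I'd scale distances from each cell's own center by graded amounts, respecting the cell boundary. Over about a thousand repeats, zero change and pure translation should each give about 5% significant results. The smallest scaling detected in 80% of repeats is the limit, roughly half the real between-cell coefficient of variation.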